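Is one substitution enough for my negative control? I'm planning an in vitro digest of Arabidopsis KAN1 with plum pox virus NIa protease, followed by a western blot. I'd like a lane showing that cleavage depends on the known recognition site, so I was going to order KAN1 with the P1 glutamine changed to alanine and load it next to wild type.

Yes, that is enough here. The substitution can fall short with some substrates: Arabidopsis EML2 expressed in leaves still yields fragments of about the usual size. But you are using KAN1 with plum pox protease in vitro, where this single change is known to block cleavage. There is no reason to alter P2 as well.

Include your normal inactive-enzyme lanes, and expect cleavage products only where wild-type KAN1 meets active protease. Order the single mutant and run the digest as planned.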